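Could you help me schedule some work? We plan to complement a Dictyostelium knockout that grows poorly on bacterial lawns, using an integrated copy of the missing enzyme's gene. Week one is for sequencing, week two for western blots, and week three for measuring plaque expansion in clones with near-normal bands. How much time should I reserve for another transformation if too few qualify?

Possibly none. Your schedule makes protein abundance the entry requirement for a test of growth. When a process needs only a small share of a component, its output stays at the ceiling until that component is almost gone.

Membrane biologists meet this when testing whether proteins associate with lipid rafts. Even weakly associated protein resists cold detergent, so a substantial defect gives a normal result.

Plaque expansion might be equally undemanding of your enzyme. If so, you would reject clones that rescue well and spend weeks replacing them. For your gene this is only a suspicion, which plating the faint and blank clones will settle.

There is a precedent, though a thinly documented one, in Mycobacterium marinum. An integrative esxB/esxA complement can restore roughly wild-type growth inside amoebae with EsxA undetectable, probably because very little is needed. A missing band alone therefore doesn't justify discarding a correct clone. Choose two or three by genotype, and start plaque assays in week two, beside parent and knockout. Book three independent runs, report every clone, and postpone any new transformation until you have seen the growth.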